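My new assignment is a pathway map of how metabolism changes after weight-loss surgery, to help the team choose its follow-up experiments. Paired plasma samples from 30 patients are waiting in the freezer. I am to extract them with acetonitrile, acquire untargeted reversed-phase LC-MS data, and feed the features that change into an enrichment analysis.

Pathways can only show up if their metabolites reach the vial. Direct precipitation may strand protein-bound ones in the pellet and skew my map. So I will first make the plasma 1% formic acid, adding 3 µL of 10% stock to 27 µL, mix briefly on ice, and only then add 120 µL of cold acetonitrile. Using less acid, or adding it after extraction, will not do. I expect higher signal in both polarities and steadier replicates chiefly in positive mode. Evidence is limited, so I will compare pooled replicates with and without acid before committing.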